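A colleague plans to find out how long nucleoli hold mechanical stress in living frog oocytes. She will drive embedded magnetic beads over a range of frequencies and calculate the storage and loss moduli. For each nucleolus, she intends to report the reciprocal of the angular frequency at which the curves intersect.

These condensates are cellular and have many components, so a single relaxation time cannot be assumed. Even in some reconstituted droplets, the intersection tracks the faster of two widely spaced modes, which happens when the fast-to-slow viscosity ratio tops roughly one quarter.

She should fit both curves to G′ + iG″ = Σ iωηₖ/(1 + iωτₖ), trying one term and then two, and inspect the residuals, since nucleoli may need more. If two are needed and sufficient, she should report the slower time with its uncertainty, calling it apparent if its reciprocal lies below her measured angular frequencies.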